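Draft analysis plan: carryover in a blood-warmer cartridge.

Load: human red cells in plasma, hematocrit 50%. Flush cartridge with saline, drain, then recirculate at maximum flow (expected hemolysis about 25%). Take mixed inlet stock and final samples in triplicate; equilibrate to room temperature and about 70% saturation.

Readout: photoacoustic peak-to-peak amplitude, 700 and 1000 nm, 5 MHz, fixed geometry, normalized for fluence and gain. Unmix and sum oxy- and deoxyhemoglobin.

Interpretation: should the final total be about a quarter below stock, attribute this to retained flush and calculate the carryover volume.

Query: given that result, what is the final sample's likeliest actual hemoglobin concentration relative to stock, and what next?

Can the circuit really lose a quarter of its hemoglobin concentration? Lysis alone cannot do that. It moves hemoglobin into the plasma, and a mixed sample still contains it all. Dilution would need retained saline equal to a third of the blood volume. That seems large for a drained cartridge, unless the load is very small.

Could the measurement have drifted? Fixed geometry and normalization cover the obvious instrument changes. Temperature and saturation are matched. Mixing and triplicates make settling an unlikely cause. Could methemoglobin confuse the unmixing? It could, but I would not expect much from mechanical damage alone.

What is left untested? The plan assumes that hemoglobin gives the same amplitude inside and outside cells. I doubt that it does. Intact cells hold it at high concentration, in surroundings that convert heat to pressure differently from plasma. They also scatter light strongly at both wavelengths. Lysis reduces that scattering and changes where light is absorbed within the sample. Normalizing the incident fluence corrects neither effect. If both amplitudes fall together, unmixing will report less hemoglobin with a perfectly believable saturation. The intact stock cannot expose this error, and replicates will simply repeat it.

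Does the size of the drop help? A quarter less signal alongside a quarter of the cells lysed makes me suspicious. I would not assume a one-to-one relation, though, because the effect depends on the optics and detector.

I expect the final sample's actual total hemoglobin to be close to stock, with at most a small dilution. I am fairly confident of that, though less sure of the exact cause of the signal loss. I would not calculate carryover from these amplitudes. Next, I would measure total hemoglobin in uncentrifuged stock and final samples with a fully lysing assay, such as the cyanmethemoglobin method. Only a deficit confirmed there should be converted into a saline volume.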